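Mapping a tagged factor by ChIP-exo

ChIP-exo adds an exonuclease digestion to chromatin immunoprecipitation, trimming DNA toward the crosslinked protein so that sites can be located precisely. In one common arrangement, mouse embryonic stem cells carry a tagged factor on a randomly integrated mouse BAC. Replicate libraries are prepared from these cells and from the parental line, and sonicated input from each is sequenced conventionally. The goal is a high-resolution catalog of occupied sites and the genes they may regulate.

Treat the BAC's entire source interval as unresolved until individual sites earn their place. Exonuclease trimming improves resolution, but read counts still depend on how much template was present. Every integrated copy contributes reads to the native locus, including any neighboring genes on the clone.

Routine controls can miss this. The parental line has normal dosage, and subtracting input from a signal when both are multiplied by c leaves their difference multiplied by c. Replicates share the same extra DNA. Comparing ChIP/input ratios between lines is preferable in principle, although its outcome still needs inspection.

Proceed as follows.

1. Establish the clone's boundaries from its record, its aligned ends or a plateau of excess input coverage in the tagged line.
2. Call sites with the usual controls and tally those within the boundaries. Compare the tally with N × L/G, the total site count times the fraction of the mappable genome covered by the clone. Examine flanking regions of length L as well, to allow for natural clustering.
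3. Remove all calls within the boundaries, including sharp and highly significant ones. This is the decisive step, especially when the catalog is small.
4. Determine the recognition motif from the rest of the catalog.
5. Reinstate calls one at a time where there is independent support, such as a strong motif centered on a distinct footprint. Measure chance matching in random, equally wide windows from the interval, and discount a motif that is common there.
6. Verify that no dense block ends at the clone's edges and that removed calls are relatively poor in motifs. Document the interval, removals and reinstatements before assigning genes or testing pathways.

The supporting evidence is slight and comes from conventional ChIP-seq, with copy number inferred as the cause. Exclusion may also sacrifice real sites bound without a motif. Where step 2 shows ordinary density and the interval's motif frequency is also typical, annotating the calls may be sufficient.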